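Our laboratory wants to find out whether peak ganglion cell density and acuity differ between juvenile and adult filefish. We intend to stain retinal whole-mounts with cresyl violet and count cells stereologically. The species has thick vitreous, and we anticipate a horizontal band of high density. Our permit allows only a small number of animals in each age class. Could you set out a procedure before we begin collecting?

A whole-mount count includes only the cells that stain well enough to be recognised, and it carries no record of how many were missed. Acuity follows the square root of peak density, so losing half the peak cells in one age class would lower its estimate by about 30% and could pass for a developmental change.

In Picasso triggerfish, vitreous can persist along the central meridian, over the dense band, and mounts with remnants can stain too weakly to count. The odds are that the gel keeps those cells from taking up dye properly. Whether your filefish behave similarly needs checking in the first few animals.

1. Remove vitreous carefully, especially centrally, and allow for spare retinas within your permit.
2. Prepare both ages alike. One option is overnight fixation in 4% paraformaldehyde, followed by overnight bleaching at room temperature in 3% hydrogen peroxide in 0.1 mol/l phosphate-buffered saline. Mount ganglion side up, dry overnight in formalin vapour and stain with 0.1% cresyl violet.
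3. Before counting, chart remnants and compare the staining of the meridian and expected peak with the periphery. This matters most, as normal peripheral counts cannot certify the band. Log faint areas as missing.
4. If mounts are faint, start by trying more thorough removal on replacements.
5. If staining is uneven or the band looks interrupted, test a few fish before sacrificing many more. Clear one retina especially thoroughly, prepare its partner normally, stain them together and count blind on the same grid. Pale, low-count patches that coincide with remnants and disappear after clearing point to vitreous.
6. On clean, evenly stained mounts, count about 200 sites, aiming for a coefficient of error below 0.1. Resample the peak at half the grid size and identify crowded cells carefully, since either coarse sampling or undercounting can also depress a peak.
7. Handle displaced amacrine cells identically at both ages. Applying a 0.76 correction to just one group would lower its densities by about a quarter.

Compare juveniles with adults using only retinas that stain evenly through the band and its peak.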